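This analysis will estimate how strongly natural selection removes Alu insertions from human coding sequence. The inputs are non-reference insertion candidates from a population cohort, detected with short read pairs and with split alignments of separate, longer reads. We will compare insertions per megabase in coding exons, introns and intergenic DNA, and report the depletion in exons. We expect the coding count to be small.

Because a few false coding calls would understate depletion, filtering will precede counting. All candidates within 200 bp of 7SLRNA annotations will be removed, since these Alu-related loci escape an Alu-only mask. Calls resting only on pairs will also be removed within one measured fragment length of reference Alus, where ordinary fragments mimic insertions beyond any small pad. Long, uniquely anchored split reads lack this dependence and will bypass that second mask. Rates will use the territory searchable by each method. Both widths are tentative and will be checked against candidate density by distance.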